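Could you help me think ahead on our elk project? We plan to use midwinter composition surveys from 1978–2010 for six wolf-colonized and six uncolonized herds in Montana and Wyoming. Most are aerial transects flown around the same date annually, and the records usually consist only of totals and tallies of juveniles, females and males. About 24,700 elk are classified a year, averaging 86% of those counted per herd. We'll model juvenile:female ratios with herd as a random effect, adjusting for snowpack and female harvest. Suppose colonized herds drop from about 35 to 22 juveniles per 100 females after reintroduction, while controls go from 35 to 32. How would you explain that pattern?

Let's put the contrast on the board: colonized herds lose 13 juveniles per 100 females and controls lose three, leaving ten to explain. Stable survey biases largely cancel, so we need something that changed selectively in colonized herds.

Could wolves change what observers see, perhaps by pushing elk into timber? To turn 32 into 22, we would have to newly misclassify about a quarter of calves as cows, or miss roughly 30% of calves relative to cows, in those herds alone. With consistent dates, 86% of counted animals classified, and calves travelling with cows, that is implausible. Overlooked bull groups don't enter this ratio.

What else differs between the groups? Wolves did not settle at random, and around Yellowstone their range overlaps that of recovering grizzlies, which kill newborn calves. Snowpack and harvest adjustments won't remove that. Bears could contribute, but to explain the whole gap their impact would have to track colonization across the herds. We can check whether each decline follows local wolf arrival, including where grizzlies are scarce.

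We would read this as a real fall in recruitment to midwinter, roughly 30% below the control expectation, with wolves the likeliest driver and possibly some contribution from bears. The tallies cannot tell us whether calves were never born or died before the survey. Calf predation is the most direct explanation, but separating it from reduced pregnancy through stress or poorer feeding would take pregnancy and cause-of-death data.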